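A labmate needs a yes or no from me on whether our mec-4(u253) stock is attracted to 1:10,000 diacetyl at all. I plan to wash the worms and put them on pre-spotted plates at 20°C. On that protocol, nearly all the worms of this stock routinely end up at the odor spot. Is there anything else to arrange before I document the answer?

I should run the assay as usual, with odorant present from the start. This mutant does clump for about 15 minutes after washing, which might matter if I were measuring how its score differs from another strain's. In that case I would let every strain disperse first. Here I only need to establish attraction, and nearly all the worms already reach the odor with an immediate start. Early clumping cannot change that answer. I will keep the pre-spotted plates, include the normal solvent-only controls, and count as planned.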